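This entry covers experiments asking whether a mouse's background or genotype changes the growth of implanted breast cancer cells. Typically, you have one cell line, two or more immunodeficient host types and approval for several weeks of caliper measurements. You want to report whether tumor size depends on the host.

1. Randomize each host type to both subcutaneous flank and mammary fat pad groups. Either site can conceal an effect: with one line, strain differences may appear only subcutaneously, and a stromal gene's effect only in the fat pad.
2. Match sex, age, cell preparation and dose, so these cannot masquerade as site effects.
3. Test the host-by-site interaction on log volume, because separate significance tests cannot establish that effects differ.
4. Attach the site, dose and time to every null result, because even precise equality says little about growth elsewhere.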